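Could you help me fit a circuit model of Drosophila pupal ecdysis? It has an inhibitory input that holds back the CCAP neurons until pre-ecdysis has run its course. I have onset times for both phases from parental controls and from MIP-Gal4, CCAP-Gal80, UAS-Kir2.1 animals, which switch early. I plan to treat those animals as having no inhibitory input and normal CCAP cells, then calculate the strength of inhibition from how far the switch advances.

Your assumption of normal CCAP cells needs fixing before you fit. CCAP-Gal80 incompletely blocks MIP-Gal4 in the ecdysis-initiating neurons of abdominal neuromeres 1–4. Residual Kir2.1 could shrink the advance and make you underestimate inhibition, by an unknown amount.

Repeat the timings with Burs-Gal80 or Pburs-Gal80, whose promoters are active in those cells and give better suppression. The support is qualitative and larval, so confirm with a GFP reporter that the pupal cells are peptide-positive and GFP-negative. Fit the verified genotype, treating the bursicon-negative CCAP/MIP cells of neuromeres 8–9 as still silenced.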